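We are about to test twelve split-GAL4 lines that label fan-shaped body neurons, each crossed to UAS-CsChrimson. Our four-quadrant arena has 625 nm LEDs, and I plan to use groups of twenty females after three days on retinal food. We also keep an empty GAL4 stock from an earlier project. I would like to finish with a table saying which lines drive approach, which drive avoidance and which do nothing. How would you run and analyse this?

The usual approach is to test each line's preference against zero, which wrongly takes for granted that flies ignore the light unless the target neurons fire. Empty split-GAL4 flies carrying the effector can be consistently attracted to red light. Suppose yours sat at +0.15. A line scoring +0.15 would then have no effect, and one scoring zero would be driving avoidance. Your old empty GAL4 stock cannot settle this, because conventional controls can be indifferent when split controls are attracted.

Your priority is to obtain the stock with both enhancerless hemidrivers, ideally inserted where yours are, and cross it to the same UAS-CsChrimson stock. Give those females the same rearing, three days of retinal and LED intensity, and run them between experimental groups every testing day. Add no-retinal flies if you wish, but keep this control regardless.

Let each group settle for 30 seconds, light two opposite quadrants for 30, rest for 30, and light the other pair for 30. Score (flies in light − flies in dark) / all flies, averaging the closing five seconds of the two exposures.

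For your table, report each line's mean minus the control mean. Build its confidence interval from the standard error √(s₁²/n₁ + s₂²/n₂), where s is the standard deviation for each genotype and n is its number of groups. Welch tests with a Holm correction will handle the twelve comparisons. Enter reliable decreases as relative avoidance and reliable increases as relative approach. Decide now how small an effect is unimportant, and enter "no meaningful effect" only when the interval lies within those bounds. Mark the remainder unresolved.

Graph each line's time course beside the control's, and watch for daily drift. Include an established driver to show that stimulation works. Confirm hits with independent lines, preferably in another arena, and look for off-target cells in both brain and nerve cord.

The attraction rests on little evidence and its cause is unknown. If your control stays tightly at zero, the two analyses will mostly agree.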